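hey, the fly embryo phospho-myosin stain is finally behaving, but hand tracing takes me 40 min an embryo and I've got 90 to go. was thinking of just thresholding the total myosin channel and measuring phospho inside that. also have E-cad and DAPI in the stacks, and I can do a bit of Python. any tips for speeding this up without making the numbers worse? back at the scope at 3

I'd automate it, but make the mask from E-cad. A myosin threshold picks whatever is brightest, so the region you measure shifts with myosin recruitment and you lose the weak junctions. E-cad also lets you separate junctional from medial signal.

- Project a few apical slices, using the same ones for every channel. If curvature gets in the way, follow the E-cad surface with Fiji's LocalZProjector. Use a mean projection of fixed thickness, since max projections inflate noise.
- Run Cellpose on E-cad, starting with a pretrained model. You can skip DAPI, as the nuclei sit below the apical plane.
- In scikit-image, use find_boundaries and dilate to your hand-traced line width, usually 3 to 5 pixels. What's left inside each cell is the medial pool. Drop cells at the embryo's curved edge.
- Subtract background from each channel, then divide summed phospho by summed total within each region, as pixelwise ratios get noisy. Save both intensities too, so you can see which one moved. A total antibody can occasionally miss the phosphorylated form, so if you see phospho without total, check that phosphatase removes it and, if so, report phospho intensity on its own.
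- Export an outline overlay for each embryo and flip through them blind to condition. Treat the embryo as your n.

Before running all 90, try five to ten you've already traced, covering your conditions and some ugly stains. Plot automatic against manual values. A small, consistent offset is fine, but one that differs by condition needs fixing. Then run everything through the script, including the traced ones. Expect a day or so of setup and a couple of minutes of checking per embryo.

If Cellpose struggles, correct a handful of images in its GUI and retrain, or use Tissue Analyzer for quick manual fixes. If you only need one overall ratio per embryo, a broad apical tissue mask will do, with no cell segmentation.

At 3, keep laser power, gain, zoom and z-step matched to your earlier stacks, check for saturation, and start a couple of slices above the apical surface so the projection has room.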